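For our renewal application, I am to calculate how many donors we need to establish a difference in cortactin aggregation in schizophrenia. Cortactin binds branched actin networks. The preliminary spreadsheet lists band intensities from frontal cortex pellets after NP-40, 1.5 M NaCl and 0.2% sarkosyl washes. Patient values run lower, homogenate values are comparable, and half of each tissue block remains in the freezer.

Most people would put the spreadsheet's means and variances into a power calculator. But those pellets probably contain functional cortactin on surviving actin. Its loss could conceal an increase in rare aggregates, so I might power the project for an effect pointing the wrong way.

I need an estimate from pellets that lack detectable actin yet retain a known aggregate. Establishing both on pilot tissue comes first. I will strengthen the washes if actin lingers and ease them if the aggregate goes.

Working at 0–4 °C in 50 mM HEPES, pH 7.5, and always keeping the pellet, I will do the following.

1. I lyse a 10% homogenate in 0.5% Triton X-100, spin at 20,000 × g for 20 minutes, resuspend and repeat.
2. I wash twice in 1.6 M sucrose with 0.5% Triton. From here on, spins are 130,000 × g for 45 minutes.
3. I incubate for 16 hours in 1 M NaCl with 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride, spin, and wash without DNase.
4. I wash twice in 0.5% sarkosyl.
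5. I dissolve the residue in 8 M urea with 1% SDS.

Each donor's homogenate, mild pellet and stringent pellet then get blotted. If stringent bands are too faint to measure, I will score presence blind and base the sample size on two proportions, allowing for their uncertainty. I will also check whether positive donors have weaker mild pellets, overall and within each diagnosis. With steady totals, that would fit a shift into aggregates without proving it.

Evidence for this reversal is thin, the actin explanation is inferred, and harsh washing loses some true aggregates, so cortactin needs its own check. Until then, the application should describe possible loss of bound cortactin, with aggregation undetermined and potentially higher.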